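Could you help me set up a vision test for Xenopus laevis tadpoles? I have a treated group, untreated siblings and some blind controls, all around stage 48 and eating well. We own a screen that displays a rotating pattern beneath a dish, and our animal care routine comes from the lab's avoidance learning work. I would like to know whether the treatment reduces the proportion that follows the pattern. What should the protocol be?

The most important step comes the day before: stop feeding for about 24 hours. Your routine probably keeps animals full because that helps learning, but full tadpoles often swim too little to show a direction.

Observed following = fraction scorable × fraction of scorable animals following.

If only half can be scored, a sighted group can look blind. Excluding the still animals merely trades that problem for a smaller sample.

1. Pilot the fast on a few animals, confirming that most swim and all stay healthy. The duration comes from experience with tadpoles reared at 16°C, and neither the best length nor the size of the benefit is established. Warmer animals may get hungry sooner.
2. End the last meal for all three groups 24 hours before testing. Transfer them to clean medium so that they cannot keep filtering leftovers, and omit all feeds, including the test morning's.
3. Put three to five tadpoles in a 15 cm dish without food. Display triangles circling near the rim at about 18 degrees per second, roughly their swimming speed.
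4. After 15 minutes, record each animal as clockwise, counterclockwise or other. Other covers those that are still, crossing the center or colliding.
5. Reverse the pattern, wait another 15 minutes and score again. Average the two following fractions.
6. Feed everyone as soon as testing is over.
7. Read the treated group against both controls. Expect a large majority of sighted animals to follow, and somewhat under half of blind ones, since random circling often matches the pattern. If following is low, count motionless animals and look for leftover food before blaming the treatment or the screen.

Should these tadpoles go on to avoidance training, a day or two of normal meals is a sensible but untested recovery period. For that assay, feed directly beforehand and keep food in the arenas.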